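How can a count rise while the thing I care about falls? I have been reading about plastic beads loaded with quantum dots. Titration finds more acid groups after loading, yet fewer molecules can be attached. Probably the dots block useful sites, while their coating adds groups that only protons reach. My general note is that a sum over two populations needn't follow either one.

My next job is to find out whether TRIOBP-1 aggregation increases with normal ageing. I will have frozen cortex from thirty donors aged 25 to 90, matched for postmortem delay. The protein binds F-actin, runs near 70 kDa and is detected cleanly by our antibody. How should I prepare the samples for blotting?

Any pellet I make could also hold two populations, and the larger would set the trend. Aggregates correspond to the useful bead sites, and normal protein riding on actin to the extra groups. If age reduces that normal pool, I might conclude that old brains have fewer aggregates. I don't know that it does, but TRIOBP-1 in mild pellets can halve where aggregates are more common, probably for this reason.

Even high salt and 0.2% sarkosyl leave actin behind. The bead chemist can change probes, but my antibody sees both pools, so I must separate them. Working cold, I'll use 0.5% Triton, 1.6 M sucrose, 16 hours in 1 M NaCl with DNase, and two 0.5% sarkosyl washes, spinning at 130,000 × g from the sucrose onward. I'll judge aggregation from those pellets once pilot tissue shows actin gone and a known aggregate retained.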